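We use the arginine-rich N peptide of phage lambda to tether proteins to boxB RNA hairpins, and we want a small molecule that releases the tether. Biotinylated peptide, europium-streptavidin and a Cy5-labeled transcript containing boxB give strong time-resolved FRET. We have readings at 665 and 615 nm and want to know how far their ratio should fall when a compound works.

Write the 665/615 ratio as background + S + N, where S is site-specific signal and N is nonspecific. A site blocker removes only S, while brightness reflects both. Estimate S by mutating the boxB loop, replacing the peptide's arginines and, separately, adding unlabeled competitor. Choose the tag and RNA length that fall closest to no-peptide background.

For Tat-TAR, N can dominate with biotin-streptavidin on either partner, whereas FLAG-peptide, europium anti-FLAG and short Cy5-RNA give dimmer, displaceable signal. That may not transfer to boxB, so test both formats.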